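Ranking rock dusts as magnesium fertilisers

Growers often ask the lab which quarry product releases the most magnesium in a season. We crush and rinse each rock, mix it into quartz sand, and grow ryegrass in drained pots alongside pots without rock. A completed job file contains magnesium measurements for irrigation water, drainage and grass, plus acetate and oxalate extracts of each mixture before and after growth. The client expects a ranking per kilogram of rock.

1. Calculate minimum release as cumulative drainage Mg − input Mg + plant Mg uptake. Deduct the corresponding rock-free value and divide by rock mass. This counts magnesium that demonstrably moved.

2. Keep final-minus-initial extraction values out of that total. Fresh rock, particularly basalt, can be more extractable than weathered rock despite rinsing. Adding the resulting negative number erases real release and could put a good fertiliser last.

3. Leave raw final extraction yields out as well. They include primary rock dissolved by the reagent and can dwarf the magnesium in water and grass.

4. Present identically measured starting and ending pools in a separate table, labelled by extractant. Their difference combines new material with lost reactivity, so it cannot measure stored weathering products. No general correction factor exists.

5. Judge effects on those pools against replicated control pots watered equally long, because extractability shifts with leaching alone. Describe these effects as relative.

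6. Rank the products by minimum release, with uncertainties. Tell the client that magnesium retained in new solids is unresolved and could alter the order.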